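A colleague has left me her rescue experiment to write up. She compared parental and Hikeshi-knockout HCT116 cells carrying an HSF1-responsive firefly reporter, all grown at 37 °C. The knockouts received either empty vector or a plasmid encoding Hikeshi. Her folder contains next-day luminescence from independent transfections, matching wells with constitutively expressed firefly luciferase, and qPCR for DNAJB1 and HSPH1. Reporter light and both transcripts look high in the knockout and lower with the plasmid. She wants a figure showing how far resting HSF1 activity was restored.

Before plotting, I should think about whether light is a fair guide here. Rescue experiments in this background go wrong when someone overexpresses ordinary Hsc70 and counts on it reaching the nucleus without its carrier. It stays mostly cytoplasmic, and the firefly signal can climb, possibly because the chaperone keeps the enzyme active longer. That design needs a nuclear localization signal on Hsc70.

Her plasmid, however, encodes Hikeshi. She replaced the carrier itself, so the cells' own Hsc70 has its route back, and no extra chaperone was loaded into the cytoplasm. The cause of that trouble is absent. I need no new constructs and can do a standard rescue analysis.

1. I will subtract the blank from every reading and average the technical replicates within each transfection.
2. I will divide each reporter value by its matching constitutive value, then scale the results so that parental cells equal one.
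3. I will calculate the fraction rescued as (K − A)/(K − 1), where K is the scaled value for the empty-vector knockout and A is the value after adding Hikeshi. Zero means no rescue, and one means a full return to the parental level.
4. I will calculate relative DNAJB1 and HSPH1 expression as 2^(−ΔΔCt), using her reference gene and the parental cells as the calibrator.
5. I will compare vector with Hikeshi using log reporter ratios and ΔCt values, paired by transfection, and plot the individual experiments with confidence intervals.

Incomplete rescue of the transcripts would not surprise me, because bulk RNA includes cells that never took up the plasmid.

If the decreases hold across transfections, I will take them at face value. The legend will say that restoring Hikeshi lowers the elevated basal HSF1 activity of the knockout, and it will give the fraction rescued.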